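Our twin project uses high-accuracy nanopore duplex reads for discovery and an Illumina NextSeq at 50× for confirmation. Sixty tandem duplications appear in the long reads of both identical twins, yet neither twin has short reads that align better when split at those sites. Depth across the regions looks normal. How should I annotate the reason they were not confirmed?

Such gaps arise when a junction resembles the reference or when Illumina rarely reads it correctly, whichever instrument discovered it. Poor sequencing is commoner for human duplications and can affect both twins despite normal depth.

Build an accurate consensus of each duplicated haplotype, checking for residual nanopore errors. Slide a read-length window across the junction and record the share of positions favoring a reference containing the duplication over the original. Then count each twin's perfectly matching junction reads on that consensus.

Annotate shares under 0.3 as uninformative. Shares of 0.5 upward with fewer than five reads, far below confirmed duplications, suggest poor sequencing.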